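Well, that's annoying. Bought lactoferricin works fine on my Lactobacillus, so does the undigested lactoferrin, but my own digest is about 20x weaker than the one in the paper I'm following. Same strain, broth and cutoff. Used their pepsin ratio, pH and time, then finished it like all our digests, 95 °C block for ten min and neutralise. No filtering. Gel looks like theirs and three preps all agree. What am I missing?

My best bet is the 95 °C finish. Lactoferricin tolerates heat well, but a crude digest may contain little of it and rely on other fragments that heat could unfold or aggregate. The mechanism is uncertain, but the loss can be as large as yours, and your preps would agree because all were heated.

1. Stop without heat, since even 80 °C for 15 minutes can cost activity. Slowly stir in 1 M NaOH until the pH is stable at 8.0, which inactivates pepsin, and test the whole digest. If your heated preps left a pellet, redissolve it in 10 mM HCl and assay it at matched pH.

2. Neutralisation may leave enough salt to weaken a cationic peptide. Minimise acid and base, or desalt on C18.

3. Your doses may not be comparable. Check whether their figure refers to whole digest or purified peptide, and measure what remains in your supernatant.

4. Lactoferricin release may be poor, which an ordinary gel won't show at about 3 kDa. Match pepsin by activity units and hold the pH throughout.

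Split one digest three ways: your usual finish, theirs, and pH 8.0 without heat, matching final pH and salt. A heated MIC at least four times the unheated one across independent digests points to heat. Alongside, test bought lactoferricin in a neutralised enzyme blank, and spiked into digest before and after your finish. Weakness in the blank points to salt, while losing only the earlier spike points to processing. A surviving spike doesn't clear the heat step.

If all three digests stay weak and the spikes work, measure lactoferricin by HPLC or LC-MS against your standard over a digestion time course.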